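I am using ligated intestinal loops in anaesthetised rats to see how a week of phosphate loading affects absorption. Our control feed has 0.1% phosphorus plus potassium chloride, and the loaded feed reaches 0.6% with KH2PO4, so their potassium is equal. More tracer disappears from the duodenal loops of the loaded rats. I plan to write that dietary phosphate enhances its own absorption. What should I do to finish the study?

Your only phosphate supplement is KH2PO4, which adds acid that potassium chloride cannot match. Make another 0.6% diet, starting with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. Adjust it and the control to pH 7.2 in identical water slurries, balance sodium and potassium across all three feeds, and run them together on one schedule.

A rise with both loaded feeds supports phosphate, whereas a rise with KH2PO4 alone implicates the formulation. Acidity's role is unproven and findings differ among laboratories, so you need this check. For now, attribute the effect to your KH2PO4 diet.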